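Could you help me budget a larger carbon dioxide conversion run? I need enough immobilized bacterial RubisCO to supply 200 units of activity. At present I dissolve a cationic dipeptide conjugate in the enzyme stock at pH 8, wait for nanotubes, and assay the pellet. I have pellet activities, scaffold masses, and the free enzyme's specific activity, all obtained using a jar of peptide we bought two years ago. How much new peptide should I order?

Do not scale from those numbers yet. Your procedure exposes RubisCO to peptide monomers, which can inhibit it, whereas finished tubes can bind it with little harm. Your old powder may have partly assembled in the jar, so a fresh order could perform much worse. Base the budget on purified tubes, which may carry around ten times more activity than co-assembled material.

1. Obtain a small fresh sample. Measure RubisCO activity without peptide, with just-dissolved peptide, and with the same concentration of isolated tubes. Only a few related peptides are known to inhibit, so verify yours. If old and new powders differ, inspect them by electron microscopy.
2. Keep the cationic scaffold at pH 8, although positive charge alone does not guarantee success.
3. Make up 10–20 mM peptide in compatible buffer with no enzyme. Give it a short sonication and three days at room temperature.
4. Sediment the tubes at about 400,000 g for an hour at 4 °C. Pour off the liquid and resuspend in new buffer. Your forecast depends most on removing this residual monomer.
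5. Titrate RubisCO against 0.8 mg/mL scaffold, allowing 16–20 hours at 4 °C before pelleting and resuspending. Expect good capture up to roughly 1 mg/mL enzyme and precipitation above roughly 2 mg/mL.
6. Calculate recovery as total pellet activity over matched free-enzyme activity. If it is low and the supernatant lacks both protein and activity, suspect inhibition, blocked sites, or precipitation. Material that sediments in five minutes at 8,000 g suggests the last.
7. Check that activity withstands washing with up to 300 mM salt, and repeat with an independent batch.
8. Calculate active loading, L = pellet activity/(s × scaffold mass), where s is free-enzyme specific activity in units per milligram.

You need 200/(sL) milligrams of tubes. Divide that by the fraction of powder recovered as tubes, then add a margin for batch variation.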